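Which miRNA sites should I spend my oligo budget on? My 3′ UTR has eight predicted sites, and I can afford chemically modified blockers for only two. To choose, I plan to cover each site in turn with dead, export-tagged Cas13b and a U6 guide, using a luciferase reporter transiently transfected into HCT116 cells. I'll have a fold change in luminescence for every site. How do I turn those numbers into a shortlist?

Most people would rank the fold changes and drop the sites that barely respond. With your design, that risks throwing away good candidates. U6 guides give cytosolic Cas13b weaker shielding than U1 guides, so a flat response may reflect poor protection of a site that really matters. Extra replicates will only measure that weak protection more precisely. The guides are thought to stay largely nuclear, although this is inferred from CasRx.

Fix the screen before ranking anything. Make one U1 backbone with about 400 bp of the human promoter and adenosine as the first transcribed nucleotide. Swap the snRNA body, including stem-loop 4 and the Sm re-import site, for a cloning site and the direct repeat. Leave the native downstream region and 3′ box intact. Then insert a 30-nucleotide spacer for each site, plus a non-targeting spacer.

Use the same Cas13b and equal guide doses throughout. Normalise to a second luciferase, divide by the non-targeting U1 value, and average across independent transfections. Order blockers for the two sites with the largest consistent increases in that screen.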